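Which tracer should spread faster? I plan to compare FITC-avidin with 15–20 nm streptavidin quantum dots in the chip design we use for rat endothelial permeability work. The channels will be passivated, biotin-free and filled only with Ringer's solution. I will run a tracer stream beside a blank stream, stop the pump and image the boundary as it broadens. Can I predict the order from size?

**Best answer:** Yes, avidin will spread faster. Size misleads when rat microvascular endothelium covers a biotinylated capture surface, where these dots show about four times avidin's apparent baseline permeability. Your channels hold only buffer, with no cells and nothing to bind, so you are measuring free diffusion. The Stokes–Einstein relation applies: D = kT/(6πηr), where kT is thermal energy, η is viscosity and r is hydrodynamic radius. Fit each broadening profile for D at the same temperature, and go ahead with your size ranking.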